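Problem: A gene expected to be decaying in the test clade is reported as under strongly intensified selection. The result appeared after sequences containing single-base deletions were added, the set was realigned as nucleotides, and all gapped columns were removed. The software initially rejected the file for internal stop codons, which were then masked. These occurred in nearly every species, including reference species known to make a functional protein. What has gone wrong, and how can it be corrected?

The alignment has almost certainly been thrown out of frame. A single-base deletion creates a gapped column, and removing that column deletes a real base from every other species. All sequences are then misread downstream, which explains the stops in functional references.

Masking those stops hid the warning. In the wrong frame, many synonymous changes are scored as nonsynonymous, so dN/dS is distorted and the reported intensification is meaningless. To confirm this, translate a reference from the trimmed alignment. It should depart from its known protein at the first frame-breaking removal.

To correct it:

1. Return to the original, unmasked coding sequences, and check the deletions against raw reads if available.
2. Realign with a frameshift-aware program such as MACSE, supplying suspected pseudogenes as less reliable sequences.
3. Record the frameshifts and true premature stops, then replace those codons with NNN in the affected species only. Remove terminal stops.
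4. Trim only whole codons. Most gaps can stay as missing data.
5. Check that every reference translates to its expected protein, then rerun the test several times to check convergence.

If a sequence is too decayed to align, omit it from the rate analysis. Decay should move dN/dS towards one (K below one in RELAX), but recent losses may leave little signal, so report verified disabling mutations as evidence in their own right.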